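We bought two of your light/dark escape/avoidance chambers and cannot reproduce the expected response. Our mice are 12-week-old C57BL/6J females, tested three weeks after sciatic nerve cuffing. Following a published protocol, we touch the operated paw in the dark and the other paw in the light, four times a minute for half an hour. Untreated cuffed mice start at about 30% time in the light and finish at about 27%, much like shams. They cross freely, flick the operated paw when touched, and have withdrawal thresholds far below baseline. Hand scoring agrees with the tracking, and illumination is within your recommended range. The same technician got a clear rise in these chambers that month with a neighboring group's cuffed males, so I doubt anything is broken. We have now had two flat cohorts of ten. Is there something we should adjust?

Sex is my leading suspect, since males responded in the same hands. Nerve-injured females can be hypersensitive yet fail to shift toward the light under a protocol that works in males. How general this is, and why, is uncertain, and it does not mean they feel less pain. I would check the following:

1. Compare cuffed and sham mice of both sexes together, about ten per group, with one surgeon. A larger injury effect in males supports a sex difference. If both fail, compare surgery and substrain with your neighbors.

2. Match their postoperative interval and add a test at six to eight weeks, since affective changes can lag hypersensitivity.

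3. Pilot dimmer lighting, touches every ten seconds or a firmer filament that shams still tolerate, since dark preference may outweigh the touch. Prior training, confined to each chamber with its paired stimulus, may also help. These changes need validating in cuffed females.

First, replot your data in five-minute bins by mouse to reveal any responders. Until untreated cuffed females reliably shift toward the light, treat drug results in them as inconclusive. If they stay flat, try conditioned place preference for pain relief, which avoids the light conflict.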